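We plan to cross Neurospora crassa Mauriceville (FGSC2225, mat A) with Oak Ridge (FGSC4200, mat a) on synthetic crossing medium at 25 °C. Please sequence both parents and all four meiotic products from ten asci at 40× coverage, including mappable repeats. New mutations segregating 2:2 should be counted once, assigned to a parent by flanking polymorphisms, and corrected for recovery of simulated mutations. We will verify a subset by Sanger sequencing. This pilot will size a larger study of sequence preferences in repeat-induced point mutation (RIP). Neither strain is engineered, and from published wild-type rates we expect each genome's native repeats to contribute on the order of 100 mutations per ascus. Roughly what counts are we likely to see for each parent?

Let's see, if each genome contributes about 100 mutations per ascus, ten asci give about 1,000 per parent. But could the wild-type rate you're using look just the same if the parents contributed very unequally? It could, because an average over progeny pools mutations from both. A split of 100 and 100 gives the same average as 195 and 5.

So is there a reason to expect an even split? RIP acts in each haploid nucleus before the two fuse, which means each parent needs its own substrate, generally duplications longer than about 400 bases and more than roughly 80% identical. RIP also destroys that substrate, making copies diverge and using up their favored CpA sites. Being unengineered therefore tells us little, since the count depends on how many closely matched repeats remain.

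But even a genome full of good targets will stay unchanged if its nucleus can't attack them. So can both of these strains actually perform RIP? Calling a strain wild type says nothing about the natural mutations it might carry in that pathway, and with the nuclei still separate, I can't count on one covering for the other.

That's as far as argument takes me. Which strain falls short, and how badly, is something only an experiment could show: Mauriceville does very little RIP, even with a proficient partner, while Oak Ridge does plenty. Mauriceville's natural rid mutation is a plausible explanation, though its effect hasn't been separated from the rest of that strain's background.

So I'd expect tens to hundreds of mutations per ascus from Oak Ridge, on the order of a thousand across the pilot, and just a few per ascus from Mauriceville, adding up to some tens. Those sizes are rough, as the evidence behind them is limited. Your flanking polymorphisms will show the imbalance within the first few asci, so keep the two tallies apart. Go ahead, but size the sequence-preference study from the Oak Ridge yield alone.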